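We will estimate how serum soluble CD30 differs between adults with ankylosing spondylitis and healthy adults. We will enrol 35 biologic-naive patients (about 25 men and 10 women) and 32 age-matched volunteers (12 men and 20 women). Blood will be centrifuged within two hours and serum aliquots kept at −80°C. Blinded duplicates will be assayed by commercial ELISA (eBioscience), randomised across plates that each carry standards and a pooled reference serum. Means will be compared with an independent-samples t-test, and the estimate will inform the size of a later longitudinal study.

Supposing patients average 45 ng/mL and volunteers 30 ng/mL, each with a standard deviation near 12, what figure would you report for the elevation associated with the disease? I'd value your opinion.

I first notice that the groups differ in sex: about 71% of patients are men, against 38% of volunteers. If men naturally carry more soluble CD30, some of the gap would belong to sex. The bias would be the male–female difference multiplied by the imbalance of 0.34, so explaining all 15 ng/mL would need men to run about 44 ng/mL higher. That alone would create a within-group standard deviation of around 20, which is incompatible with the 12 observed. I know of no large sex difference in this marker in adults, and even an assumed 5 ng/mL would shift the estimate by only 1.7, well inside its uncertainty.

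Next I ask whether these sera resemble the material the assay was built for. A commercial sandwich ELISA of this kind is designed for ordinary human serum, and it relies on nothing but the analyte bridging its two antibodies. Rheumatoid factor can break that assumption, which would worry me in rheumatoid arthritis. Ankylosing spondylitis is characteristically seronegative, though, and these patients have received no therapeutic antibodies. Interference would have to add several ng/mL on average, selectively in patients, and I see little reason to expect that. Prompt separation, frozen aliquots and randomised plates cover the other ordinary ways the groups could read differently.

That leaves the arithmetic. The standard error of the difference is 12 times the square root of (1/35 + 1/32), or about 2.9 ng/mL, giving a t of about 5.1 on 65 degrees of freedom.

I would report an elevation of 15 ng/mL, with a 95% confidence interval of roughly 9 to 21, which is about 50% above the volunteer mean. A sex-adjusted estimate is easy to give alongside, and I expect it to be very similar. For sizing the later study, I would plan around the lower end of that interval.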